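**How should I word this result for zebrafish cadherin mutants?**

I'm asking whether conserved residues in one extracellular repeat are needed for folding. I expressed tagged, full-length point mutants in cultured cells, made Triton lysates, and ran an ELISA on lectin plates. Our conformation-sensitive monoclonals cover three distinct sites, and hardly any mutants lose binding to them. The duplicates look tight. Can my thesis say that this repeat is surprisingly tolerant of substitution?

**Best answer**

Hold that sentence until you have stained the mutants in fixed, permeabilized cells, especially those that looked fine on the plate. Tight duplicates show precision, but both wells contain extracted, lectin-selected cadherin. With membrane-associated protein, the same antibodies and cutoff can flag far more mutants, perhaps an order of magnitude more in a susceptible region. That size rests on limited evidence and the mechanism is unsettled, so you can't use it to correct your count. Your repeat might show no difference.

First dilute antibodies and lysate until wild type responds linearly. Read the cells by flow cytometry, then convert both sets of signals with 100 × (mutant − mock)/(wild type − mock). Leave out anything expressing below roughly 40% by tag. A mutant is possibly misfolded in a given assay if all your monoclonals drop below half of wild type.

Now line up the two verdicts for each mutant. Passing twice supports tolerance. Reproducible disagreement deserves a separate check, such as surface biotinylation. If you can't stain cells, write that the solubilized, lectin-captured mutants retained binding and leave tolerance unresolved.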